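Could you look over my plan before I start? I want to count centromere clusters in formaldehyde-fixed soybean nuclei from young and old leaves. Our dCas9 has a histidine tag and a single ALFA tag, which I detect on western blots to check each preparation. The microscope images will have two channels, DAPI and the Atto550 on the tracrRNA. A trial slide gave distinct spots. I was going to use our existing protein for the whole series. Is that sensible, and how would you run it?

Yes, use the protein you have. The number of ALFA tags limits brightness when nuclei are stained with an anti-ALFA minibody and a fluorescent secondary antibody. For that readout, six tags at each end give roughly double the signal of three at each end. Your spots come from Atto550 on the tracrRNA, so each bound complex carries the same dye however many tags it has. One tag is enough for your blots.

I would run ordinary CRISPR-FISH as follows.

1. Check that the protein is intact on your usual blot, and set aside enough of one batch for the entire series.
2. Fix and isolate nuclei from both leaf ages in the same way, since differences in fixation can alter access to the DNA.
3. Anneal the centromere crRNA with the Atto550 tracrRNA, then assemble the guide with dCas9 at the concentrations that worked on your trial slide. Keep the mixture out of the light.
4. Apply the complex in a humid chamber, using your trial incubation time and temperature. No denaturation is needed.
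5. Include a slide with dCas9 and labelled tracrRNA but no crRNA. This will reveal spots that do not depend on the target sequence.
6. Wash away unbound complex, post-fix, rinse and mount with DAPI.
7. Collect stacks through whole nuclei, with identical settings for both ages and no saturated pixels.
8. Count foci within each DAPI outline using one detection rule throughout. Sample several plants per age and treat the plant as the replicate.

Record nuclear size as well, and remember that neighbouring centromeres can merge into one focus, so your counts describe clusters. If a later slide looks dim, check the guide, the protein batch and the fixation against those used for your trial.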